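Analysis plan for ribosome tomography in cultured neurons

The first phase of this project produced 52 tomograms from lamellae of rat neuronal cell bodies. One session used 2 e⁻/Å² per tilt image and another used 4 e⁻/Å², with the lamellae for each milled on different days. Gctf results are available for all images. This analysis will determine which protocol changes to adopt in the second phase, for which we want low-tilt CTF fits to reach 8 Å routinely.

Each power spectrum combines signal from every depth of the lamella, so thicker sites probably lose their outer rings to defocus spread. At these doses, we expect extra exposure to raise scores without appreciably extending fits. We will therefore plot fitted resolution at zero lamella tilt against tomogram-measured thickness, compare sessions only at matched thickness, and report scores separately. The thickness corresponding to 8 Å will become our milling target. Because the association may not be causal, we will confirm that second-phase lamellae are both thinner and fitted to finer resolution.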